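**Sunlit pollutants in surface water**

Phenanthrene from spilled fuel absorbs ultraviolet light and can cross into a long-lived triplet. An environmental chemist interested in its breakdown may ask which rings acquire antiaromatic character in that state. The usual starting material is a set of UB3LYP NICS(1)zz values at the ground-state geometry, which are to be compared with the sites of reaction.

Reading every positive value as antiaromaticity risks explaining a reaction by a property the ring does not have. In small acenes, UB3LYP exceeds full π-space CASSCF by about 10–30 ppm for T1, despite nearly ideal ⟨S²⟩. Whether angular molecules suffer equally is less certain, but phenanthrene is small enough to check directly.

Perform state-optimized CASSCF-GIAO/6-311G(d) at the same geometry, with fourteen π electrons in fourteen orbitals, and verify the state by symmetry and configuration. NICS(1)zz is the negative of the perpendicular orbital shielding 1 Å above the ring center. Reserve "antiaromatic" for clearly positive rings. A ring within a few ppm of zero is nonaromatic, and its isotropic NICS(0) and NICS(1) should also be small.

For heavier pollutants, where this becomes too costly, supplement UB3LYP with UHF-GIAO in the same basis and geometry. UHF commonly deviates in the reverse direction, so a label supported by both can be accepted. When modest values lie on opposite sides of zero, list both and describe the ring as probably nonaromatic. No fixed subtraction replaces this comparison.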